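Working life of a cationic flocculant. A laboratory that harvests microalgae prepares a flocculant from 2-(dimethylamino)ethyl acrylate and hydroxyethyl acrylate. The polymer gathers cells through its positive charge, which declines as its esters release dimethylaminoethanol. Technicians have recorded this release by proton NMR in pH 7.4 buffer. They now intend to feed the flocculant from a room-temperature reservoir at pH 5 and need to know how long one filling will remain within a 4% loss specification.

Release curves for these polymers have a fast opening phase and a slower later one, and neither rate is proportional to bulk hydroxide. Acidifying from pH 7.4 to 5 cuts hydroxide 250-fold, yet it slows the first phase only around sevenfold and the second around twentyfold. A prediction based on tenfold per pH unit can therefore understate early loss by a factor of about forty. The local environment created by the amino groups is a plausible but unproven cause.

The working life must come from the reservoir's own conditions. First express the permitted loss L as B = −ln(1 − L), which is 0.041 for 4%. Deduct any hydrolysis present at filling, converted in the same way. Dividing B by the initial rate constant gives a conservative limit. With a starting estimate of 0.016 per day at pH 5 and 22 °C, an intact batch lasts about two and a half days. This estimate suits dilute solutions, near 5 mg/mL, in deuterated phosphate saline. Other temperatures, charged comonomers and complexed polymer require new measurements.

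To justify a longer interval, record the released fraction x in the real feed solution at once, repeatedly through the first day, and then every day for a week or more. Monitor pH alongside, because the polymer's own buffering can pull a weak buffer off target. Graph −ln(1 − x) against time and fit two lines, with slopes k1 and k2, meeting at a time t1 chosen from the data. This is usually about one day.

Take the upper confidence bound of each slope. When B is no greater than k1·t1, the allowance runs out in the fast phase and the working life is B/k1. When B is greater, the working life is t1 + (B − k1·t1)/k2. Finally, hold an independent batch for that period and verify that it meets the specification.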